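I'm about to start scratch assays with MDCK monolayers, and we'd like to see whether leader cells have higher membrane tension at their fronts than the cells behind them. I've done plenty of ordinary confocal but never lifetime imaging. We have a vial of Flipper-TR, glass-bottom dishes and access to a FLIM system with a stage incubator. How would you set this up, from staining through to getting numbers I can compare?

I'd compare leader fronts with follower membranes within each dish, after one pilot session to settle staining and acquisition.

1. Grow cells to confluence, scratch, rinse and allow leaders to emerge, often 6 to 12 hours. Removable inserts give cleaner edges and spare the coating.
2. Make a 1 mM stock in anhydrous DMSO and aliquot it. Stain at 1 µM for 15 to 30 minutes at 37 °C just before imaging. Serum reduces labelling, so try 2 µM if dim.
3. Image in phenol-red-free medium at a stable 37 °C, using a 60× or similar objective, pulsed 485 nm excitation at 20 MHz and 575 to 625 nm detection.
4. Ask the facility to help with the instrument response and a count rate that avoids pile-up. Keep the focal height fixed at the bottom membrane.
5. Draw membrane regions, excluding vesicles, and pool at least 10,000 photons in each. Fit two exponentials and consistently report either the longer lifetime or the intensity-weighted mean. Expect roughly 4 to 6 ns.
6. Measure about ten leaders and their followers per experiment, on three or more days, and compare paired daily means.
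7. Finish with 250 to 500 mM added sucrose, which should lower the lifetime.

One trap is that free edges and junctions differ in lipid composition, which also affects lifetime. Include the free edges of non-leader cells as your fairest comparison.

Another is that membrane adhered to glass reads lower than free membrane curving up at the outline, so even still edges can look tense. Compare profiles from 2 to about 10 µm inward. The rim may differ in monolayers, so check its width with actin arrested (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632).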